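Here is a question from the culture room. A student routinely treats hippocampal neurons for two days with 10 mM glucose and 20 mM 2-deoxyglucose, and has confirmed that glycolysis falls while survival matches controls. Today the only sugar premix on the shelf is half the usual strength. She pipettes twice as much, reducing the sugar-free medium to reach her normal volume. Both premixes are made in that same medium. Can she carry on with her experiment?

She should go ahead, with her usual controls. You would have reason to worry if both sugars ended up more dilute in the well. Neurons can die more at lower glucose even when the inhibitor falls in proportion, and even when they would tolerate that glucose alone. But follow her pipetting. Half the strength multiplied by twice the volume delivers the same amount, so her cells still receive 10 mM glucose and 20 mM 2-deoxyglucose. She has already validated that exposure, and the weaker premix calls for no new titration.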